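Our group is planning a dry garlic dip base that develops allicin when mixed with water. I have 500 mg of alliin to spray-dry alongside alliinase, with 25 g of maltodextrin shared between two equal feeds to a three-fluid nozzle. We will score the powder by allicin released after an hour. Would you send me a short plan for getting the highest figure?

Allicin yield is capped by the usable alliin left in the powder. In maltodextrin at equal flows, sheltering alliinase in the inner channel lowers that cap by over a fifth, and adding enzyme afterwards cannot raise it. Feeding the enzyme outside gives the full theoretical yield.

Make your carrier up to 3% w/w, and dry at a 120 °C inlet with the outlet at 50 °C or less. Pump the 500 mg of alliin through the inner channel and 50 mg of alliinase through the outer, both at 2.5 mL/min.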